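Default cell-cycle labels from single-cell RNA-seq misclassify cells in samples sorted for S-phase. When CBMS1 mouse embryonic stem cells grown in 2i/LIF medium are verified as S-phase by their DNA and scored alone, the analysis package Seurat calls most of them G1. The few S calls mark early S, and the few G2/M calls mark late S. In human hTERT-RPE1 cells, false G1 calls are fewer, but late-S cells are still called G2/M. Filtering on these labels would therefore discard real S-phase cells.

1. Read G1 as a fallback label. Seurat assigns it whenever the S and G2/M scores are both negative, without using any G1 markers. The false calls may arise because its human tumor markers do not suit the species or cell type. Alternatively, because scores are relative to the dataset, an all-S sample could yield false G1 calls even with suitable markers. For mouse data, make sure the human gene symbols are mapped to your genes, although whether this repairs the calls isn't established.

2. Check the labels against DNA. Run your usual scoring on a sample sorted like your real one, with each cell's DNA content recorded. Frequent G1 calls among clearly mid-S cells mean you are affected, and the first thing to try is assigning phase from recorded DNA content.

3. To order cells within S-phase, one workable way is to derive markers against the fraction of the genome replicated. Sequence DNA and RNA from the same cells, and call replicated regions by copy number against G1 controls, excluding X and abnormal chromosomes. Fit each gene's log expression against percentage replication with a generalized additive model. Conditions that work are about four million DNA reads per cell, 40–80 kb bins, cells that are 10–90% replicated, and a false discovery rate cutoff of 0.01–0.05. It isn't established that these markers outperform the defaults or correct phase labels.

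4. Validate the markers in independent data from the same cell type. Progression markers do not transfer between CBMS1 and hTERT-RPE1, which differ in both species and cell type. The CBMS1 markers do give a broadly similar trajectory in other mouse embryonic stem cell data, judged by rising expression of the cell-cycle gene Plk1, so rederiving them within a cell type may be unnecessary.

How far the mislabeling extends to other lines, other platforms or samples containing other phases isn't established. The default S and G2/M calls remain useful for roughly separating early from late S in hTERT-RPE1. By default, when a sample sorted for S-phase comes back with many G1 labels, trust the DNA measurement, and do not discard cells or blame the sort on those labels alone.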